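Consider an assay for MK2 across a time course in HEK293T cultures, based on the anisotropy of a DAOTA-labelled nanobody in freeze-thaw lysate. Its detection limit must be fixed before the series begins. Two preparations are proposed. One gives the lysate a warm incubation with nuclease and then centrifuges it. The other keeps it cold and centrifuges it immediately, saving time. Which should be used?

Anisotropy rises when a fluorescent probe tumbles more slowly, as it does on binding its target. Other lysate components can also raise the reading, and centrifugation removes only those that sediment. In HEK293T freeze-thaw lysate read with DAOTA nanobodies, a high background remains, probably from soluble DNA and RNA.

The warm nuclease preparation is the better choice, since it reduces this background enough for MK2 to be quantified. The quicker route builds avoidable interference into the detection limit.

Subject 1.5 × 10^7 cells to three freeze-thaw cycles in 300 µL of PBS (pH 7.2) supplemented with 5 mM MgCl2, Triton X-100 and protease inhibitors. Digest with 3 µL of UltraNuclease at 37 °C for 1.5 hours, then collect the supernatant after 20 minutes at 20,000 × g and 4 °C.

As the incubation may account for some of the benefit, process iced and enzyme-free warm aliquots in parallel. Compare all three with buffer using an irrelevant DAOTA nanobody, and verify MK2 recovery. Fix the limit using treated, MK2-free lysate as concentrated as the samples.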